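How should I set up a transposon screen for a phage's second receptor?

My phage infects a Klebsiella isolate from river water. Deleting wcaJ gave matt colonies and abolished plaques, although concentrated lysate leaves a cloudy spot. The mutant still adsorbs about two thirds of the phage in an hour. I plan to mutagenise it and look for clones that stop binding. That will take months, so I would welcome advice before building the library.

First establish that this binding needs a second receptor. Matt colonies indicate loss of bulk capsule, but even a wcaJ deletion can leave very large polysaccharide and allow most phage to adsorb within an hour. Another rough mutant may bind almost none. Your screen could simply return more polysaccharide genes.

1. Assemble the wild type and at least two different capsule mutants, adding a spontaneous rough, resistant isolate if available. This matters most, since mutant choice can shift apparent binding roughly tenfold.
2. Extract about 10⁹ CFU of each with hot phenol and water. Remove protein and nucleic acid, precipitate with ethanol, remove LPS by ultracentrifugation, and dialyse.
3. Run 12% SDS-PAGE and stain with alcian blue, watching for material above about 250 kDa. Compare size distributions, because rising LPS can hide capsule loss in total polysaccharide measurements. Silver-stain LPS separately.
4. Follow adsorption at matched densities, including 10 and 60 minutes. Percent adsorbed is 100 × (1 − free titre / time-matched cell-free titre). Stop productive hosts before progeny emerge.
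5. Record spots and single plaques separately. Your cloudy spot might reflect a phage enzyme acting on remaining polymer.

Now read the gel alongside the curves. If binding climbs only in mutants with large polymer, that polymer is the leading candidate, and I would postpone the library. If a mutant barely binds despite keeping LPS and candidate proteins, those alone probably do not explain attachment. If binding persists without detectable polymer, screen in that background and test hits as double mutants. Complement your deletions and measure neighbouring gene expression, since one deletion can lower other transferases.

The support for this is narrow and correlational, and other labs have had mixed results, so check whether your strain behaves this way. Alcian blue also stains other polymers, so identify any band with capsule antiserum or a specific depolymerase.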